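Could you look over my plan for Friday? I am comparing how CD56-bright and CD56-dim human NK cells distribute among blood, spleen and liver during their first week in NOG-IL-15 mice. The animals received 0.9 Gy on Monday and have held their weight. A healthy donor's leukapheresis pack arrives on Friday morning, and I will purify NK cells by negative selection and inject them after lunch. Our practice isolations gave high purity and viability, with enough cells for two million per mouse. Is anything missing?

Your schedule is sound. The thing I check with these hosts is what the cells have experienced before injection. NK cells taken directly from a feeder expansion with IL-15 and IL-21 are highly activated, and in irradiated IL-15 transgenic mice they can cause rapid weight loss alongside a rise in human IFN-γ. For such cells, I would suggest finishing with two to four days of cytokine-free culture.

Yours go from the donor's pack to the mouse within hours, without stimulation. They have no culture-induced activation to subside, and several days without cytokines would cost you viable cells and could distort the subsets you want to compare. Go ahead on Friday as follows.

1. Weigh and examine each mouse, then assign animals to collection days with similar starting weights in each group.
2. Prepare mononuclear cells and perform the negative selection as you practiced it.
3. Stain a sample for viability, CD45, CD3, CD56 and CD16. Confirm that few T cells remain, and record the ratio of bright to dim cells as your input value.
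4. Wash the cells, resuspend them in sterile PBS and strain out clumps. Recount them and keep the wait before injection short.
5. Give each mouse two million viable cells through the tail vein, within your approved injection volume.
6. Record weight and condition daily, and apply your humane endpoints. Irradiation and injection still warrant monitoring, so take any decline to the veterinarian.
7. Collect blood, spleen and liver on the planned days. Perfuse the liver to reduce blood contamination, and use counting beads to quantify live human CD45⁺CD3⁻CD56⁺ cells.

Compare each tissue's subset ratio with the input. Bear in mind that IL-15 can raise CD56 expression, so read brightness together with CD16 and be cautious about assigning a recovered cell to its original subset.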